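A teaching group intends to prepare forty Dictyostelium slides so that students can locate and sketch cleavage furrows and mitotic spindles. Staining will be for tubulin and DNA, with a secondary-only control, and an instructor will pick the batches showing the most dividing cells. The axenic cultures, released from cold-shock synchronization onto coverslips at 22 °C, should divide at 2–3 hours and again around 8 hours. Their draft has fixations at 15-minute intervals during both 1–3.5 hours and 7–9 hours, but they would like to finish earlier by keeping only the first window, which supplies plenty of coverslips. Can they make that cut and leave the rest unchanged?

Cold does more to Dictyostelium than hold up its cell cycle. It can also disassemble microtubules, the very structures the students need to draw, so I have to consider whether the first division is a poor specimen and the second a necessary fallback. Microtubules regrow within minutes of rewarming, however, and the expected peak comes after two to three hours at 22 °C. Spindles are assembled afresh as cells enter mitosis. Chilling also rounds cells and disturbs the actin cortex, but that should recover well before furrows are needed.

The coverslip is a new surface, and poorly attached cells could wash away during fixation. These amoebae usually attach to glass within tens of minutes, so even the one-hour samples have had time. Mitotic cells grip less firmly, but that would be equally true at eight hours. Glass also gives traction to any multinucleate cells from axenic culture, letting them pull apart without mitosis, and those necks could resemble furrows. The two stains already distinguish them, since interphase microtubule arrays look quite different from a spindle or its remnant between daughter nuclei.

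Axenic medium can contribute background fluorescence, and fixative can damage microtubules or add background of its own. Neither problem is specific to the early window, and the secondary-only control will reveal signal unrelated to the tubulin antibody.

Fixation also reduces a brief event to a snapshot, so fifteen-minute spacing will miss many individual divisions. Synchrony is imperfect, though, and the population's divisions should spread over several samples. Eleven time points from 1 to 3.5 hours bracket the expected peak, with some allowance for delay, and the instructor will choose the richest batches. By the second round, synchrony will probably have decayed, giving fewer dividing cells per field. Since the students need recognizable examples to sketch, subtle differences in a first division after cold do not matter, and there are already enough coverslips for forty slides.

They can drop the 7–9 hour window and leave everything else unchanged.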